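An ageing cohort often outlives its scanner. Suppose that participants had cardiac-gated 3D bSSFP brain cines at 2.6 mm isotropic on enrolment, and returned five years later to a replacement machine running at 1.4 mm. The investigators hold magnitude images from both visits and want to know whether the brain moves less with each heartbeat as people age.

Ordinarily, one would match matrix and physical smoothing, run phase-based optical flow, and subtract the visits. That could manufacture a decline, because voxels above roughly 1.8 mm can inflate displacement despite such matching. Motion is inferred from intensity, so fluctuating mixtures of tissue and fluid may register as movement instead of averaging it down. This explanation is untested, and no correction factor is established. Scan volunteers twice under each protocol, and combine visits only if protocol differences fall within repeat variability. Otherwise, make the 1.4 mm visit the new baseline.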